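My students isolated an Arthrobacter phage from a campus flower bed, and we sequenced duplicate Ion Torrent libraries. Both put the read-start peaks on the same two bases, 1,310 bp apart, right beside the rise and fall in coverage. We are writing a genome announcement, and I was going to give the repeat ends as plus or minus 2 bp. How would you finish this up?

Drop that margin. Duplicates can lack the same terminal DNA, which pulls peaks and coverage steps inward alike. Call 1,310 bp a likely minimum, with approximate ends that could each lie roughly 75 bp further out. That distance is only a guide from scant evidence. For exact positions, have the students Sanger-sequence virion DNA outward from 150–250 bp inside each peak. The last true base precedes the added A where the trace loses about half its height. Run both reactions even if the first matches your prediction.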